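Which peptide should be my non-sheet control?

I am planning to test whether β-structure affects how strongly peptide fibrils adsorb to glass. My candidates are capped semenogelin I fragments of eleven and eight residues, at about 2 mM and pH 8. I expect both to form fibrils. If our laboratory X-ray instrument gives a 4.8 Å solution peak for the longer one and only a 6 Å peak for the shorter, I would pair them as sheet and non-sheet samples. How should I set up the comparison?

Best answer: Strands can sit 4.8 Å apart without producing a detectable reflection at that spacing. Capped semenogelin I fragments of about 7–9 residues do form β-sheet fibrils with the pattern you describe. Your proposed control probably contains sheets, so you could end up crediting an adsorption difference to a structural feature that both samples share.

Settle that before you touch the glass. Convert both peptides to chloride salts, since trifluoroacetate obscures the amide I infrared region. Prepare each once in D₂O, then split it for same-day infrared and wide-angle scattering, making sure the beam passes through aggregates. Take your adsorption samples from those batches too, so that concentration, acidity, counterion and age match.

Look for a strong, narrow band near 1620 cm⁻¹, or at 1630–1635 cm⁻¹ for less extended sheets. Extra signal at 1640–1660 cm⁻¹ does not cancel it. You need not assign the 6 Å peak to make this choice. If the eight-residue fibrils show the band, put them in the β-sheet group and choose another control.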